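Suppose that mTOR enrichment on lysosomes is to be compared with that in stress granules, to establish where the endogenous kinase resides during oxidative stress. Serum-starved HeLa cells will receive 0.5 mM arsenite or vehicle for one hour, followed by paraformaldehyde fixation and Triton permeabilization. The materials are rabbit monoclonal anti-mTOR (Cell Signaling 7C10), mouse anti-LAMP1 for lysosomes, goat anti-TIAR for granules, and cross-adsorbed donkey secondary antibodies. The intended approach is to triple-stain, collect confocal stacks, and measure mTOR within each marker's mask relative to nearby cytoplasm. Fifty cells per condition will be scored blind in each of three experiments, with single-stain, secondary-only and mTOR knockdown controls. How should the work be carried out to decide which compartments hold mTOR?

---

The likely picture is mTOR on LAMP1-positive puncta, with the granules harder to interpret. Could serum starvation erase the lysosomal pool? Recruitment through the Rag GTPases depends mainly on amino acids, which serum-free medium still supplies, so I don't expect that. Could granules light up falsely? Three host species, cross-adsorbed secondaries and the staining controls address channel cross-talk, while knockdown tests off-target binding.

What about lysosomes lying against granules? Confocal resolution is roughly 250 nanometers laterally and worse axially, so neighbors can share signal. But both markers are imaged in the same stack, and many granules are a micron or more across, so ambiguous overlaps can be recognized during ordinary masking.

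Would a dark granule then mean that mTOR is absent? That is less secure. The monoclonal 7C10 sees one epitope, so brightness depends on its accessibility as well as the amount of kinase. On lysosomes, mTOR faces the cytosol. In a granule, it would sit within a dense protein and RNA network, further crosslinked by paraformaldehyde, possibly with different binding partners. Triton dissolves membranes without undoing those crosslinks. Would any control reveal a buried epitope? Knockdown shows that visible signal is mTOR, but says nothing about mTOR that was never stained. TIAR staining shows that antibodies can reach an abundant granule protein, but not that this particular site is exposed. Scoring more cells would only repeat the bias, making a kinase present in both places look exclusively lysosomal.

I would therefore run the triple stain with one addition, a parallel readout independent of antibody access: fluorescently tagged endogenous mTOR, confirmed to signal normally and imaged under identical treatments with the same masks. Masking is a plausible risk rather than a certainty, but I am confident the present controls cannot detect it. Assign enrichment where the readouts agree, treat granule signal seen only with the tag as possible masking, and call granules unenriched only if both show no excess over nearby cytoplasm.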